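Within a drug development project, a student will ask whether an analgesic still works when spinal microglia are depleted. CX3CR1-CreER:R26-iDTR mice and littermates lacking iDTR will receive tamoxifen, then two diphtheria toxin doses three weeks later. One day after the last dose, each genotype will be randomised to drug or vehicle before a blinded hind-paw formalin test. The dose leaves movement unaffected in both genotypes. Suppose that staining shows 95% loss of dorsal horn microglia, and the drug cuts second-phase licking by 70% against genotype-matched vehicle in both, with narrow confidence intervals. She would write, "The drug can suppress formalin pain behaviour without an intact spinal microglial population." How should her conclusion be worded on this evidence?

A 95% loss leaves about one dorsal horn microglial cell in twenty, while the drug's proportional effect stays at 70%. If the drug needed a full population, its effect should have shrunk substantially, and the narrow intervals exclude that. The survivors could conceivably sustain a signal that saturates at low cell numbers. That would undermine a claim that microglia are irrelevant, but the proposed sentence says only that an intact population is unnecessary.

Timing raises little difficulty. Three weeks after tamoxifen, short-lived circulating monocytes have largely been replaced, whereas microglia retain the toxin receptor. Repopulation takes several days, compared with one day before testing and about an hour for the assay. Brain microglia and some long-lived peripheral macrophages may also be lost. This would complicate assigning a lost drug effect to the spinal cord, but here the effect persists.

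Depletion can also provoke cytokine release and astrocyte activation, possibly shifting baseline licking. Comparison with genotype-matched vehicle accounts for such a shift, and both genotypes receive tamoxifen and toxin. A precisely estimated 70% reduction also implies that enough licking remained to measure suppression. The drug might act differently in depleted tissue, but the sentence makes no claim of identical mechanism.

Motor impairment is the obvious alternative reason for less licking, and it has been excluded in both genotypes. Randomisation and blinding address allocation and scoring bias. Finally, the words "can suppress" and "formalin pain behaviour" confine the statement to the capacity and assay actually examined.

Her conclusion is supported with high confidence and should stand as written: "The drug can suppress formalin pain behaviour without an intact spinal microglial population."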